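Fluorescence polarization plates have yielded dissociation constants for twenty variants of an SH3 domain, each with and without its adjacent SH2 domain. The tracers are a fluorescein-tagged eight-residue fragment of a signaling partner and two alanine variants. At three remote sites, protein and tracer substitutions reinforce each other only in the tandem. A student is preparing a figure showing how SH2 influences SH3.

A pathway drawn now could credit SH2 with something peculiar to this tracer. Each titration reports the free energy, RT ln Kd, of a complex containing peptide and fluorescein. Summing the two single-mutation costs and subtracting the double's cost gives

C = RT ln[(Kprotein mutant × Ktracer mutant)/(Kwild type × Kdouble)],

which is negative for extra weakening. Tracer contributions cancel only if they are additive. Hence remote couplings may fade, and the maps converge, with a longer tracer that binds equally well. Both alanine variants share the same ends and dye, so their agreement leaves this untested.

Before drawing, titrate both constructs against natively extended tracers carrying the same substitutions. Include the three sites and some uncoupled ones. For each length, calculate tandem C minus isolated C, propagating replicate errors. Differences exceeding error at both lengths support an SH2 effect. Label those that disappear as tracer-specific.

How often this happens is poorly known, and longer need not mean truer. Competition with unlabeled peptides of both lengths separates added sequence from displaced fluorescein.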